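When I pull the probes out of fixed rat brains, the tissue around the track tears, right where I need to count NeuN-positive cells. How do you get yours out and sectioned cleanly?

The usual cause is tissue sticking to the probe during fixation, then tearing with any sideways movement, especially as the headcap comes off. I'd do it this way:

1. Perfuse with PBS and then 4% paraformaldehyde. Open the skull away from the implant and postfix the head overnight at 4 °C.
2. Clamp the skull in a stereotaxic frame, attach the headcap to the manipulator, and drill around it until free.
3. Cut any adherent dura, keep everything wet, and withdraw slowly along the insertion axis.
4. Sink the brain in 15% and then 30% sucrose, since ice damage weakens the track edge.
5. Freeze in OCT and cut 20 to 30 µm sections perpendicular to the track at about −20 °C with a fresh blade. Mount directly on charged slides, which protects the edge better than staining free floating.

Check each withdrawn probe under a microscope, ideally with DAPI. Tissue on the shank points to extraction damage, while a clean shank and tears following the blade direction point to sectioning. If the probes are thin polymer, you can often leave them in and section through them.

When counting, normalise to intact tissue area in each distance bin and note any tissue lost on the probe, since that can masquerade as neuronal loss.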